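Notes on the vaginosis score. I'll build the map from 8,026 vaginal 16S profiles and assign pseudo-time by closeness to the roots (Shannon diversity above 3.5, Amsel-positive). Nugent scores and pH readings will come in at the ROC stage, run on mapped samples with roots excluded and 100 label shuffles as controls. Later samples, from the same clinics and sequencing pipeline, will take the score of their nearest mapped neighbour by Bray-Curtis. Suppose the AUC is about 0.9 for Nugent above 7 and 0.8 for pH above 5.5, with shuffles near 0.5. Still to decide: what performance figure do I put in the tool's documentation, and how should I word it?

I'll start with what the score responds to, which is relative bacterial composition, chiefly the shift from Lactobacillus dominance to a diverse anaerobic community. Nugent scoring sees much the same shift under a microscope, and pH reflects the accompanying loss of lactic acid, so agreement makes biological sense. Semen, blood or low oestrogen can also raise pH, which fits its weaker AUC.

Could I get these figures with no real signal? Amsel criteria include pH, so the roots carry some clinical information, but they are excluded from the ROC analysis, and the other samples' Nugent and pH values never shape the map. With no association I would see about 0.5, as the shuffles do. I would see high AUCs even without any true progression over time, however, so I can claim discrimination only.

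My other concern is that new samples borrow a neighbour's score. To lose much accuracy, they would often have to match profiles at quite different positions along the gradient. With 8,026 references, a few recurring community types, and the same clinics and pipeline, most should find a very close match. The map was not fitted to the evaluation labels either, so I expect only a small loss. Rescoring each sample from its nearest neighbour belonging to another woman would cheaply confirm that.

I would therefore document both figures: "Among mapped samples, excluding roots, the score discriminated Nugent scores above 7 with an AUC of about 0.9 and pH above 5.5 with an AUC of about 0.8, against about 0.5 for shuffled labels. Similar performance is expected, though not separately measured, for new samples from the same clinics and pipeline." I would add sample counts and confidence intervals, and keep the thresholds explicit because the usual diagnostic ones are Nugent 7 or more and pH above 4.5.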